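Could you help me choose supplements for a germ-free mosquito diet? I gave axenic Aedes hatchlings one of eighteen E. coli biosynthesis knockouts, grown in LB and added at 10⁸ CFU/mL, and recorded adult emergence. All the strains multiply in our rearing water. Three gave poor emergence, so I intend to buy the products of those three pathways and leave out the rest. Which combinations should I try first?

Hold the order, because your shortlist may be incomplete. A dose that heavy can hide a defect entirely, probably because larvae get nutrients by digesting the LB-grown cells. Retest all eighteen knockouts and wild type from washed cells at about 10³ CFU/mL on equal rations, keeping 10⁸ as a rescue comparison. Count CFU in water and washed larvae to recognize strains that simply grow or colonize badly. Choose candidate supplements from pathways whose loss impairs emergence despite normal counts, after complementation. Evidence for this dose is limited, so first check that wild type works reliably there.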